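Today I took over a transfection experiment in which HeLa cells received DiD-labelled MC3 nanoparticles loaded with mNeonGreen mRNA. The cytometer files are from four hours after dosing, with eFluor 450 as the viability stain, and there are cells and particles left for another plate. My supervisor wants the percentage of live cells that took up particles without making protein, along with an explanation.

Before I write "slow expression" or "trapped in endosomes", I need to know these cells are healthy. Nanoparticle-damaged cells can keep their particle signal while making almost nothing, and their forward scatter drops. I'll therefore back-gate the DiD-positive non-expressers onto scatter, against untreated cells.

I'll also repeat the plate and stain it unfixed with propidium iodide and Annexin V. Those detect practically all such cells, whereas eFluor 450 may detect only half. That estimate has narrow support, so I'll compare the stains myself. I'll report stained, low-scatter cells as damaged, reserving delivery explanations for stain-negative cells in the main cloud.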